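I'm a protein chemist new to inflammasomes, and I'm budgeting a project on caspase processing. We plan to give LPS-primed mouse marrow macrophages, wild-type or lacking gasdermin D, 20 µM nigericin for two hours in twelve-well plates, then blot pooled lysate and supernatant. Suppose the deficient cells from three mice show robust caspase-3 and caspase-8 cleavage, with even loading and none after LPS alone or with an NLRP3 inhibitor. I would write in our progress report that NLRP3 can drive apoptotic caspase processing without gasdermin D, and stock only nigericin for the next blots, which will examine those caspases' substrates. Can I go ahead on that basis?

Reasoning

Nigericin drives potassium efflux, which activates NLRP3 and assembles ASC specks in primed macrophages. In wild-type cells, caspase-1 then cleaves gasdermin D and the cells lyse quickly. Without gasdermin D they stay intact longer, giving ASC time to activate caspase-8, and caspase-1 time to engage apoptotic pathways leading to caspase-3. Your proposed result fits that biology, and two hours is a reasonable window.

Could the sampling create the pattern? Lysing cells release caspases into the medium, so blotting lysates alone would bias the comparison toward the deficient cells. You are pooling lysate and supernatant, which recovers both fractions, including protein released by any later secondary lysis. Some caspase-8 could remain with insoluble specks, but that would weaken your signal rather than produce a robust cleaved band. Your claim also rests on cleavage being present in the knockout, so it does not depend on an exact comparison between genotypes.

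Next I would ask whether nigericin, as an ionophore, could cause apoptosis independently of the inflammasome. The inhibitor-treated cells experience the same ionic disturbance and show no cleavage, which makes that unlikely. LPS alone excludes priming as a sufficient cause, and three mice with even loading make a preparation or loading accident improbable.

A second stimulus would matter if you were claiming that every NLRP3 activator behaves this way, but you are saying only that NLRP3 can drive the processing. Likewise, you are not claiming that cleavage proves a particular mode of death. The substrate blots will use the same system in which you have established the response, so they need no different trigger.

Yes, I would go ahead with good confidence. The sentence is appropriately limited for your progress report, and stocking only nigericin as the activator is reasonable.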